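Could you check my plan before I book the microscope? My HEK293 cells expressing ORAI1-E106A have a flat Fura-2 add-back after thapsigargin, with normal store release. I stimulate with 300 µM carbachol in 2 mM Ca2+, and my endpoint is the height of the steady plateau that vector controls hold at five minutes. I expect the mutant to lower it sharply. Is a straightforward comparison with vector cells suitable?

Go ahead with the comparison you have planned. Record both groups in the same session, subtract each cell's baseline from its five-minute level, and compare coverslip means.

A flat add-back can mislead when the endpoint is oscillation under modest stimulation, because influx too faint to detect may sustain spikes. Claiming complete block there requires a zero-entry control. Your endpoint is a plateau under strong stimulation, which needs substantial influx and cannot be held up by such a trickle. The add-back is therefore a reasonable guide, and you should expect the plateau to be largely lost.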